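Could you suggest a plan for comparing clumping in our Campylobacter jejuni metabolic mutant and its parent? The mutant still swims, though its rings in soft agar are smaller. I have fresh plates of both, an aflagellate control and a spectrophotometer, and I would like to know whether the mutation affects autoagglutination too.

Use Mueller-Hinton broth with 0.002% Tween-20, because PBS and plain broth can both hide a partial defect. Suspend each strain at OD600 1.0 in triplicate 5 mL glass-tube suspensions. Measure the top 1 mL immediately and after 24 hours undisturbed at room temperature. By 48 hours, the difference may have faded. Percent autoagglutination is 100 × (initial OD − later OD) / initial OD. Evidence for this recipe is narrow, so pilot PBS and plain broth alongside it, and never infer normal flagella from one negative result.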